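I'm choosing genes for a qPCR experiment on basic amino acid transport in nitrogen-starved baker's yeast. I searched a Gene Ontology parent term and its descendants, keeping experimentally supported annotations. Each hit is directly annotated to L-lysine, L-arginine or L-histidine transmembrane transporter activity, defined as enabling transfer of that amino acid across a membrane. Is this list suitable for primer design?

Yes, use it as it stands. Searching descendants goes wrong when a mistaken is_a link brings in a term outside your intended class, such as a channel that an amino acid merely opens. Your three contributing terms all describe a basic amino acid crossing a membrane, so every gene qualifies on its own annotation and there is no branch to remove.

Go ahead and design primers that distinguish the related permeases, check their efficiencies, and choose reference genes that stay stable during nitrogen starvation.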